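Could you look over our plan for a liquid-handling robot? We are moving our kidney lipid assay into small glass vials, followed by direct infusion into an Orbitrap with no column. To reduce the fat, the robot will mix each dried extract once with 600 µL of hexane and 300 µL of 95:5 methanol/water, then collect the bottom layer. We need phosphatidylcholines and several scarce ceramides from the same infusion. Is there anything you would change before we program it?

The 5% water in your methanol reservoir stands out. At this solvent ratio, it can cost more than half your ceramide signal relative to dry methanol, with no evident sparing of shorter chains. That loss happens before any instrument sees the sample. Fill the reservoir with accurately measured 98:2 methanol/water instead. Expect to lose about a quarter, while still removing most triglycerides and cholesteryl esters and retaining phosphatidylcholines. Add deuterated ceramide before extraction. Because kidney may behave differently, compare both layers of pooled extract at 0%, 2% and 5% water, and choose the driest adequate mixture.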